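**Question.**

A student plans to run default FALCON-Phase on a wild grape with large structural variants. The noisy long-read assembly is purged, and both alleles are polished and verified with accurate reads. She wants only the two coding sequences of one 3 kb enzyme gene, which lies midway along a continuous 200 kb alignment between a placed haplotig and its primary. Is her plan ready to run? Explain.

**Model answer.** Long-read errors might masquerade as allelic differences, but both alleles have been verified with accurate reads.

The plan does put material through a trimming step before measurement. That misleads whenever the portion removed contains some of what is being sought. FALCON-Phase cuts haplotigs back to their aligned spans, and can lose tens of megabases of haplotype-specific ends. A genome-wide comparison would therefore need full-length placement, a read k-mer check and unzip-style output.

This grape may well lose some ends. However, trimming acts only beyond the outermost match, and her gene is about 100 kb inside the alignment on either side. Both coding sequences survive, whichever phase each is assigned to. She should run the defaults and extract the two alleles as planned.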